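Dear student,

Anyone who injects medaka fish eggs would assume that the cytoplasm is the place to compare expression plasmids. Yet two that tie there differ severalfold in the yolk, possibly because one promoter is especially active in the layer surrounding it.

Microbiologists can be caught too, when they rank soil bacteria for iron-scavenging compounds on a single food source. A strain that excels on glucose may make almost nothing on succinate. The mechanisms differ, but both times a convention helps decide the ranking. Now consider your project.

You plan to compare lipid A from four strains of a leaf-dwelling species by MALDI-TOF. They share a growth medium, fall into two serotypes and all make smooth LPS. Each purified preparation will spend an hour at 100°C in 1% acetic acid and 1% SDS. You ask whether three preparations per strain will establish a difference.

You too are giving distinct candidates one treatment, and any that it suits badly will be shortchanged in every replicate. Your acid step stands where the injection site and food source stood. A resistant strain could yield the same unrepresentative fraction three times, and look convincingly different.

A strain can demand roughly four times the usual acid, SDS and time, probably because of its core. So before counting replicates, see whether each loses its O-antigen ladder on a silver-stained gel. If not, double both reagents, then double again if needed, sampling hourly for four hours. Unlike a change of food, this can damage what you measure, so take the mildest conditions that work and watch for phosphate loss of 80 Da. Budget an independent preparation of any resistant strain for confirmation in 1 M acetic acid at 100°C for 1.5 to 4 hours.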